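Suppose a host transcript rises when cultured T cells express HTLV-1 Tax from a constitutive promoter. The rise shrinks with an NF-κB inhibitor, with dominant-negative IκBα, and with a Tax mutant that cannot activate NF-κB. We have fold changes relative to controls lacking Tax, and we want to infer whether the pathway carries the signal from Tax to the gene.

Most people would compare equal plasmid doses. But induction is F(T, N), where T is Tax protein and N is NF-κB activity. At steady state, T equals synthesis rate divided by the decay constant. All three interventions can accelerate decay, lowering T despite unchanged mRNA.

Isolating N therefore requires fixing T. Titrate wild-type Tax in unblocked cells, measure the protein, and calculate (blocked fold change − 1)/(unblocked fold change − 1) at equal T. Given clear unblocked induction, values well below one implicate NF-κB downstream. Reports of destabilization conflict, so blot your own samples first.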